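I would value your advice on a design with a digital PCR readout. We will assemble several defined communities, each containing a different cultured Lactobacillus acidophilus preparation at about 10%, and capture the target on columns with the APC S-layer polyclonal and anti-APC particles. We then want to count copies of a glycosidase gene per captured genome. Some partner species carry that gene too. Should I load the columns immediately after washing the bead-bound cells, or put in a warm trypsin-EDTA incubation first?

Put in the incubation. Digital PCR counts a partner's copy as readily as the target's, and immediate loading leaves partner cells in the eluate despite the antibody's selectivity. Differences in carry-over between communities could then look like differences in copy number. Your readout changes nothing about the capture, so the established treatment applies.

Once the particles are bound, spin each sample in separation buffer at 13,000 × g for 5 minutes. Replace the supernatant with 0.25% (w/v) trypsin-EDTA, resuspend, and allow 15 minutes at 37 °C before loading. Stagger the tubes so that each receives the same exposure. Fluorescence and magnetic retention both survive this.

Defined communities should give almost pure target, although a few partner cells can persist, so a very low gene count is not evidence that L. acidophilus carries it. For each community, inspect the retained and unretained fractions by cytometry, and use plating and 16S sequencing to see who remains in the eluate. Treat every sample, and report its copy number alongside its measured purity.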